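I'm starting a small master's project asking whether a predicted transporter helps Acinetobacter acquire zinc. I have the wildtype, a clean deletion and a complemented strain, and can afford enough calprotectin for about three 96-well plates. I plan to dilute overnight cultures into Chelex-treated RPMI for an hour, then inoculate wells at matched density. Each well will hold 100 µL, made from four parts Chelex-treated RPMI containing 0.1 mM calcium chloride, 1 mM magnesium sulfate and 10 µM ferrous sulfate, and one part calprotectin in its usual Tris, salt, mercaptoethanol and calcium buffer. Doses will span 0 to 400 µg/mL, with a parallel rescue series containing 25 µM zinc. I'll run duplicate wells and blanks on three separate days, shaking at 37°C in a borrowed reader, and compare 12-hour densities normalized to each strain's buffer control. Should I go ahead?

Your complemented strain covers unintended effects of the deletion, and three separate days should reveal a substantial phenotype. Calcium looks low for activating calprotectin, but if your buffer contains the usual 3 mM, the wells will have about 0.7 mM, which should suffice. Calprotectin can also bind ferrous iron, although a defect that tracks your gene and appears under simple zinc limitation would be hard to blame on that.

What else will these cells run short of, besides the metal you are testing? Chelex removes manganese, your recipe never replaces it, and calprotectin binds it tightly. A working zinc transporter cannot relieve that shortage, so wildtype and deletion might grow equally badly even if your hypothesis is correct. Zinc rescue would not sort this out, because excess zinc also occupies the site that holds manganese.

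The remedy is to supply more manganese than the protein can take. At about 24 kDa per heterodimer, 400 µg/mL binds roughly 17 µM, so put 25 µM final manganese chloride in the wells and add zinc only to the rescue series.

The benefit has been mixed from one lab to another, and you should confirm it locally. Spend your first plate comparing the three strains with and without manganese at a few doses, including buffer alone, and inspect growth before normalizing. If manganese is tolerated, use the remaining plates to repeat the supplemented series around the doses that best separate the strains.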